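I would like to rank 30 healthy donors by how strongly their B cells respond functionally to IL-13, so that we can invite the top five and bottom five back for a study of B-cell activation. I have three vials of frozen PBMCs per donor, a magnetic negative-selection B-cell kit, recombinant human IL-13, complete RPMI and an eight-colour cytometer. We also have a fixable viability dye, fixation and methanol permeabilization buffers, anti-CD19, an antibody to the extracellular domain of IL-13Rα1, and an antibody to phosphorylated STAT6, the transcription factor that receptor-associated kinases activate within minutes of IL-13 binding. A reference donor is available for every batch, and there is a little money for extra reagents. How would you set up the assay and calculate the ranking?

You want a functional response, so the first question is whether the antibodies on hand measure one. Receptor staining shows that the outside of one chain is present. Phospho-STAT6 shows that signalling began, but the factor must still enter the nucleus and sustain transcription against feedback inhibition. Donors could differ at any of those steps, so someone with strong early phosphorylation might respond weakly a day later. Dividing by receptor staining would not correct that, and you would risk inviting the wrong people.

What lies further downstream? Proliferation and class switching generally need a second stimulus, which adds its own donor variation. CD23 is a standard STAT6 target on B cells and needs only one more antibody, so I would buy that.

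Purify B cells with your kit, so that monocytes cannot shape the response. Culture them for about 24 hours with medium alone or 20 ng/mL IL-13, then stain unpermeabilized for viability, CD19 and CD23. Score the percentage of live B cells that are CD23-positive with IL-13, minus that in the parallel untreated culture, since culture itself may shift the baseline.

Include the reference donor in each batch, and retest the extremes from a second vial. I would invite the top and bottom five on CD23 induction, keeping phospho-STAT6 as a secondary measurement.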